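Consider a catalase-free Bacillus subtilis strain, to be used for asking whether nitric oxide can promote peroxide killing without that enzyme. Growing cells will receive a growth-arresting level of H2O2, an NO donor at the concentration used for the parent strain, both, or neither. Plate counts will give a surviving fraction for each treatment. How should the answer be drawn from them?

If fractions P and N survive peroxide and donor separately, independent action leaves P × N. Sensitization is therefore survival below P × N, beyond replicate scatter.

That comparison tests just one dose, and more donor need not mean more killing. Catalase-deficient E. coli is sensitized by 0.06 mM DEA NONOate but not by 0.6 mM, the better wild-type dose. It follows that a negative at the parental dose cannot exclude another pathway.

Since this pattern isn't established in Bacillus, make the comparison at both the parental dose and a tenth of it. Work lower if only the tenth sensitizes.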